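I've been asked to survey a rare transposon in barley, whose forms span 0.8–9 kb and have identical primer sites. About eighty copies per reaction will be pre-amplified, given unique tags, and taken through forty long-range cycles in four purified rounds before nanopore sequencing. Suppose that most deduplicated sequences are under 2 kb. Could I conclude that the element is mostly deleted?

Primer mismatch is the obvious worry, but identical sites rule it out as a reason for favouring one form.

My next impulse is to explain the result away by multiplying a guessed advantage through every step. Yet a modest error in such a guess becomes enormous, and a process that is repeatedly restarted needn't behave like one left running. Gains of 1.9 and 1.5 would let me blame a roughly ten-thousandfold bias on PCR, and I might dismiss a real abundance of deleted elements.

With proviruses in human DNA, this schedule doesn't produce that takeover. It supplies a nanopore library with products from 0.7 to 10 kb, probably because each round renews reagents and sheds primer artifacts. For barley I can only suspect the same, so deletion would be a serious candidate awaiting a check.

I'll keep to four rounds of ten cycles, with ten-minute extensions at 65°C, 1.0× bead cleanups, and 10 µl of each 30 µl eluate carried forward. I'll also run a small limiting-dilution set, where templates cannot compete. Similar lengths would support mostly deleted elements among those PCR can recover. Only if it reveals long forms that my library lacks will I fractionate.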